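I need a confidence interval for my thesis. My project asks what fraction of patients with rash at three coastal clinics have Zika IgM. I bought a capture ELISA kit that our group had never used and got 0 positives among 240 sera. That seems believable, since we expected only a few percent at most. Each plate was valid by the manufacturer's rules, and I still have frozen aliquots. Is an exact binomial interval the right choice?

The interval has to wait until you know that the kit works. Setting false positives aside, apparent prevalence = true prevalence × sensitivity. An assay with no sensitivity gives zero anywhere, so expecting few cases offers no reassurance.

Nor do the manufacturer's rules settle it. Positive and cutoff controls are sometimes biotinylated IgM, which produces colour without any contribution from antigen or detection antibody. Either reagent could be dead on a formally valid plate.

Start by requesting confirmed Zika IgM sera from a reference laboratory. Assemble about ten known samples, including weak positives, strong positives and negatives, and test them with your lot. This screens for failure, although estimating sensitivity takes a larger panel.

If they read correctly, thaw your aliquots and repeat the survey, placing a reliably detectable weak positive and a negative on each plate. Count a plate's negatives only if its weak positive clears the cutoff. If the kit fails, tell its maker and switch to a validated alternative.

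Then calculate your exact interval from the verified results.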